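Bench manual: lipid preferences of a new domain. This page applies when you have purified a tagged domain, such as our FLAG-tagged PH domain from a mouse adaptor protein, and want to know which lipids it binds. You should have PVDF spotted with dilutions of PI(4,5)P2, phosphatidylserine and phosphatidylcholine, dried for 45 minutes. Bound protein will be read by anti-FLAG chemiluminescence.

Block the membrane and bind the protein in a single incubation.

1. Prepare 5% skimmed milk in PBS with 0.1% Tween 20 today, because stale buffer can fail.
2. Add the domain to 1–5 µg/mL before the membrane goes in. Milk that arrives first may hide the lipids, leaving true binders faint or invisible.
3. Immerse the dried membrane and rock overnight at 4°C before washing and probing. The abundant milk protein still controls background.

Few binding pairs have been examined this way, so check yours against a pre-blocked duplicate incubated equally long.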